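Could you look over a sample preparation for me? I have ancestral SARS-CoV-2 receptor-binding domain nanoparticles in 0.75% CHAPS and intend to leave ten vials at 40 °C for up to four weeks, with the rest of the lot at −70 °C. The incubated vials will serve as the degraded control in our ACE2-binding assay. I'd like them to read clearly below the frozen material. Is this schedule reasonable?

These vials are meant to be a degraded control, so 40 °C suits your purpose. In that buffer, the particles start to lose receptor binding within a week at 35–40 °C.

Such warmth is a problem when someone needs active antigen and trusts the quoted melting point of about 49 °C, since the component trimer, for one construct at least, melts near 37 °C in 0.75% CHAPS. With labs reporting mixed detergent effects, that person should compare melts with and without CHAPS before choosing a temperature. You want the damage, and your control works whatever its cause.

Follow the ordinary forced-degradation routine. Withdraw two vials weekly and run a dilution series beside freshly thawed reference at equal protein concentration. Judge them by binding, which can drop well before aggregates appear. Once the loss clearly exceeds your assay's variability, freeze the remaining stressed material in single-use portions and confirm that a thawed portion still reads low.

Put the vials in at 40 °C and take the first pair on day seven.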